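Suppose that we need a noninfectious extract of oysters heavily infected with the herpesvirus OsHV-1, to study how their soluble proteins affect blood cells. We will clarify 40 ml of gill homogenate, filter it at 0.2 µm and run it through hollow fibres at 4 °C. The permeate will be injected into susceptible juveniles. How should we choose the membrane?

The extract will meet a system that can respond fully to a small input. Wherever output levels off early, most of the input can disappear with little visible consequence. In purified reactions that tag β-catenin for destruction, for example, so much is tagged without the helper protein APC that omitting it seems to matter little until the reaction is slowed.

Here the input is virus and the output is death. A membrane could remove most of the virus yet spare no oysters, and we might blame their deaths on soluble proteins.

Although virion size suggests complete retention, a 750 kDa membrane can pass about 5% of OsHV-1, including infectious particles. That remainder can kill about as well as the feed, probably because it still saturates mortality. Choose by the infectivity of the permeate. Start at 500 kDa, the largest cutoff with evidence, though limited, of a nonlethal filtrate. Calculate genomes per injection by qPCR, then compare survival after injecting permeate, feed or seawater. If infectivity persists, refilter or try 300 kDa.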